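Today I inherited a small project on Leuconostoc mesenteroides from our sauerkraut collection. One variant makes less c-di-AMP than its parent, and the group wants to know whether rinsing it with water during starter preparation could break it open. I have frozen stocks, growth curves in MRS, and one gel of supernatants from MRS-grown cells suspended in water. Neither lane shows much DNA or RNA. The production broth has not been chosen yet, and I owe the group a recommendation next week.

A blank lane describes cells as their last growth medium left them. In Lactococcus lactis with little c-di-AMP, glucose-M17, heart infusion or extra NaCl can conceal a weakness that appears after growth in plain glucose-yeast extract. Washing does not erase that history. Simply repeating our MRS experiment could therefore reassure me about a strain that later bursts in production.

I will revive both stocks in MRS, then pass them at 1:100 into unsalted glucose-yeast extract for the real comparison. Alongside, I want an MRS pair, plus variant cultures in the test broth with 0.05 to 0.2 M NaCl, purely to see whether salt rescues any lysis. I will collect everything near OD600 0.5, wash identically, expose briefly to water and load equal supernatant volumes. I will save the washes in case cells break early.

The lactococcal evidence is slim, the turgor explanation is unmeasured, and Leuconostoc may behave differently, so this is exploratory. If bands appear only after unsalted growth, I will report medium-dependent fragility. Either way, I will retest in whichever production broth we choose.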